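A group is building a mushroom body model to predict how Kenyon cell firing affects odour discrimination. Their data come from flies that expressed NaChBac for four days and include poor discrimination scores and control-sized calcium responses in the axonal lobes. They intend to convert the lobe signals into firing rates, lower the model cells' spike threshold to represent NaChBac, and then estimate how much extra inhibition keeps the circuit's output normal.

**1. What could make the inhibition estimate meaningless?**

The fit assumes that the cells spike more readily and that lobe calcium tracks their firing. Yet four days of NaChBac can nearly eliminate Kenyon cell spikes while axonal and dendritic calcium returns to baseline. The model would invent inhibition to offset excitation that never existed.

**2. What should constrain the model instead?**

It needs measured curves of firing against current from day four. Obtain in vivo somatic recordings from approximately ten cells per genotype, inducing channel-free controls identically. Starting near −60 mV, step from −40 to +100 pA, using 10 pA increments lasting one second, and widen the range if controls need it. Count narrow spikes and exclude plateaus longer than 100 ms. Failing that, use unthresholded odour-evoked ΔF/F averaged over all somata to indicate the direction of change.

**3. What follows if firing is reduced?**

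These flies should be modelled as having suppressed Kenyon cells. Estimating compensation for hyperexcitability requires another validated manipulation. Weaker NaChBac expression might work, but that prediction needs testing by the same recordings.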